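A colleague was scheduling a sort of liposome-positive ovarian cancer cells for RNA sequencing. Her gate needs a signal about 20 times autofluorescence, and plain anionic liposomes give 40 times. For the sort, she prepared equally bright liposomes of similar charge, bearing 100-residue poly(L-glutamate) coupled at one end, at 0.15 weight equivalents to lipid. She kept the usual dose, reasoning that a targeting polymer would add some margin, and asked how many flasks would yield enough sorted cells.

The flask count must wait, because most cells could miss the gate. Densely end-grafted poly(L-glutamate) can block the binding that plain liposomes already have, leaving about a tenth despite similar charge. Her expected signal is therefore 1 + 0.1 × (40 − 1), or about five times background. That estimate comes from a single cell line, so she should test 1, 3, 10 and 20 times her dose beside plain liposomes, then calculate flasks from the viable fraction inside the gate. If too few qualify, adsorbing the polymer over poly(L-arginine) may raise association instead.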